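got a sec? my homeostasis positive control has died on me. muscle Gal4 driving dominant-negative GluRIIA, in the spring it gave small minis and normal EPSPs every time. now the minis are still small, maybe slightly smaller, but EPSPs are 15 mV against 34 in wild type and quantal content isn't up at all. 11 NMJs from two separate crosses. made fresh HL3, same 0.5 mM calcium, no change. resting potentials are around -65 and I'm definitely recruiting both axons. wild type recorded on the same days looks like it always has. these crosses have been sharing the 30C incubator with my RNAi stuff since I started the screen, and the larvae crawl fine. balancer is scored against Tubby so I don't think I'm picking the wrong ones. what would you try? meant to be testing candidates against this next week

My bet is the 30°C incubator. Homeostatic compensation with dominant-negative GluRIIA can fail at that temperature, leaving small minis and no rise in quantal content. Your normal wild type largely clears the saline and rig, and small minis with such small EPSPs suggest you're picking the right larvae.

- Set fresh crosses at 25°C today, with driver controls and a matching set at 30°C. You'll have larvae in five or six days, and about six NMJs per group should show whether the EPSPs are back.
- Move some existing vials to 25°C too. Younger larvae given two or three days may recover and answer sooner, although a failure there wouldn't be conclusive.
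- If fresh 25°C crosses still fail, suspect a changed stock. Try backup copies of both parents, and check that wild type compensates after ten minutes in 20 µM philanthotoxin-433.

Hold the candidates until the control works, because at 30°C they could all look like hits, and retest any already scored that way. Set their crosses at 25°C now so you can still record next week. Score them against the same driver and dominant-negative with a neutral hairpin. A muscle driver alone can shrink minis and raise quantal content, especially when warm, so a real hit may have wild-type quantal content. Check knockdown at 25°C, and if it's too weak, add UAS-Dicer-2 or try 27°C, with the positive control alongside. The temperature limit may differ in your stocks. Put a thermometer on the shelf too, in case the incubator runs hotter than it says.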